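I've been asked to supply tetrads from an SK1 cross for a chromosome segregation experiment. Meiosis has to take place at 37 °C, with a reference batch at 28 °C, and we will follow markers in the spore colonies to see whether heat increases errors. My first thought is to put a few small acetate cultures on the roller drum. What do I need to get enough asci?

The drum is the weak point. At 37 °C I should expect less than one cell in ten to sporulate in liquid, compared with at least three in four on plates. I'd be hunting for tetrads and tempted to turn down the heat, which would defeat the purpose.

So I need six plates of 2% agar with 1% potassium acetate, 0.1% yeast extract and 0.05% glucose. Three are for 28 °C, since I want temperature to be the only difference.

Per batch, I'll grow 5 mL in YPD overnight at 30 °C, spin for two minutes at 2000 rpm, resuspend in 450 µL of sterile water and spread 150 µL per plate. I must allow ten days of incubation, then score within three. That means a quarter lawn in 1 mL of water, two counts of 200 cells or more, and asci divided by asci plus unsporulated cells.

I'll record four-spored asci separately and dissect about 24 per batch for viability, which won't cover incomplete asci. I'll pour the plates today.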